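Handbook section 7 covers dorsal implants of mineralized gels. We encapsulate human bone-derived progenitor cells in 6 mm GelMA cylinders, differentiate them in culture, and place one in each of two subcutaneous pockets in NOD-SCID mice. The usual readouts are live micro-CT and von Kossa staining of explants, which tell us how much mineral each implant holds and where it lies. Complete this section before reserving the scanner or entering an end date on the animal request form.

1. Record whether BMP-2 goes in at surgery, because this sets the calendar. Without it, cultured mineral can resorb, leaving little or none from about week 5.

2. For implants without BMP-2, scan at weeks 1, 2 and 3 and harvest by week 3. Waiting for a stronger signal risks finding nothing.

3. Add BMP-2 at implantation for longer projects, since it supports lasting bone. Host cells may supply some of that mineral, so verify its origin if relevant.

4. Supplement the osteogenic medium with supersaturated calcium and phosphate for the first three days of induction, and scan before surgery. This helps secure early visibility but does not show that mineral will persist.

5. Scan a pilot weekly through week 5 with a fixed threshold and a hydroxyapatite phantom, because the timing is poorly established and may vary by donor. Multiply mineralized volume by mean mineral density, then divide by that implant's baseline value to obtain retention.

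6. Set the endpoint before retention drops substantially, and stain explants to confirm that the signal is mineral.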